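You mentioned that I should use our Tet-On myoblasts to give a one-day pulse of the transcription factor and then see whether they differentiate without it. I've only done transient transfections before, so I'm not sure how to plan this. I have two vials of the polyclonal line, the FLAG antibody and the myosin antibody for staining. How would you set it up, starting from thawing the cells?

Thaw one vial into growth medium with tetracycline-free serum, keep it below 70% confluence, and freeze backups at the first expansion.

- Pilot doxycycline at 0, 10, 100 and 1,000 ng/ml for 24 hours. Stain for FLAG and choose the lowest dose labelling most nuclei.
- Seed triplicate wells for no doxycycline, a 24-hour pulse and continuous treatment, plus spares for FLAG.
- After the pulse, wash everything three times and change medium again four hours later, restoring doxycycline only to the continuous wells.
- Check FLAG at 0, 24 and 48 hours after washout to confirm that the factor disappears.
- On day five, score the percentage of nuclei in myosin-positive cells.

Run this in both growth medium and 2% horse serum, since low serum alone can trigger differentiation and mask your effect.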